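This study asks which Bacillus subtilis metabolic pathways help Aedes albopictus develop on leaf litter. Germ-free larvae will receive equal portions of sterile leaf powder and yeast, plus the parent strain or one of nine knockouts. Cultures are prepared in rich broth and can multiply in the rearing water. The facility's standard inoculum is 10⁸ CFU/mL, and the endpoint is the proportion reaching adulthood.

The standard inoculum is probably large enough to feed larvae broth-derived nutrients, which could conceal a knockout's effect completely. Our primary comparison will therefore start every strain at 10³ CFU/mL, or the lowest dose at which the parent reliably supports development. The 10⁸ dose will test rescue only, and cannot establish that a pathway is dispensable. CFU counts in water over time and in washed larvae will separate poor growth or colonization from poor metabolic support. Because evidence for masking is sparse and comes from other species, we will report both doses.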